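To learn how long the protein CarH preserves a reactive form of vitamin B12, biochemists follow its absorbance without oxygen. The lifetime comes out shorter in Tris than in phosphate, possibly because Tris itself attacks the vitamin.

Cell biologists measuring how vesicles collect cargo usually work in concentrated acetate. Acetate fits a cargo-recognition pocket on the vesicle's coat, and so may reduce collection. In each assay, a minor reactivity could be magnified by an enormous excess.

**Exercise**

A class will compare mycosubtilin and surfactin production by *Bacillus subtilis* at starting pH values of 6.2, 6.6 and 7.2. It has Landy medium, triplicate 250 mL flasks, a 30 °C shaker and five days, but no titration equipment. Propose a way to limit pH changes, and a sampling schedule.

**Solution**

Here too a supporting chemical must be present in bulk, so it cannot be presumed inert. A pKa table suggests MES for the lower values and MOPS for the highest. If MES interferes, as Tris does and acetate might, the class will wrongly reject low pH.

Analogy cannot identify the offender, but 100 mM MES is known to be capable of lowering mycosubtilin about sixfold against MOPS, at least in one strain. Use 100 mM MOPS (20.9 g/L) everywhere, without blending. Accept the additional drift, particularly from 6.2, and record it. Assay both products every 12 hours for 72 hours or longer, since surfactin can lag beyond day two and mycosubtilin can decline after peaking.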